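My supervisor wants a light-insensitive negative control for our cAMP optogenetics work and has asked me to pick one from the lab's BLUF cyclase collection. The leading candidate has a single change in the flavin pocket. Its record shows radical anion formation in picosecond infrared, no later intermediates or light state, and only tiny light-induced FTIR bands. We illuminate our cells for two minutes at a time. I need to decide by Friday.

Two minutes of light could accumulate a signaling state too rare to see after one pulse. The tiny FTIR bands give me no reassurance, because any protein already switched on in darkness drops out of the subtraction. This supposed control could be about as efficient as wild type, though there is too little evidence to give odds.

I'll check purified protein for even a slight flavin red shift during prolonged illumination, as an early warning. The decision will rest on ATP titrations beside wild type, both continuously lit and unlit, comparing dark rates, kcat, KM and kcat/KM.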